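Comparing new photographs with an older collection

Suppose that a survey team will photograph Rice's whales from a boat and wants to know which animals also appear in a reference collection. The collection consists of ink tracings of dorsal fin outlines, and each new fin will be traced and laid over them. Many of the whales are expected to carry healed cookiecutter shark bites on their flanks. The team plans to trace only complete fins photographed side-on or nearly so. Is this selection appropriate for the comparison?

The selection is appropriate. An angle limit costs evidence when Rice's whales are matched by body marks, since sunken cookiecutter scars can stand out in oblique photographs. Here, however, the reference collection holds only fin outlines. A flank scar, however clear, has nothing to be compared with. An oblique view also foreshortens the fin, distorting the one feature on which this comparison depends. The team should therefore follow the usual standard, choosing sharp photographs of the whole fin, taken broadside or at a slight angle, and making its tracings from those.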